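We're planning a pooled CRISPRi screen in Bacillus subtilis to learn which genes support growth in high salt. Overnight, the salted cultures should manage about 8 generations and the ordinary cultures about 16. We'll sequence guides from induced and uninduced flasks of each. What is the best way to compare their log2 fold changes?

Let the salted cultures reach 16 generations too. Pneumococcal CRISPRi fold changes do not scale linearly between 7- and 14-generation conditions, and if Bacillus shares that behavior, per-generation scores could invent salt genes.

If you must harvest together, plot long against short values first. Scale by generations when guides with adequate reads form a line of slope about two. If they don't, collect ordinary medium at both durations with similar handling. Should the mismatch survive, rerun matched or try smooth-curve alignment by cyclic LOESS. Test hits that depend on it in individual strains.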